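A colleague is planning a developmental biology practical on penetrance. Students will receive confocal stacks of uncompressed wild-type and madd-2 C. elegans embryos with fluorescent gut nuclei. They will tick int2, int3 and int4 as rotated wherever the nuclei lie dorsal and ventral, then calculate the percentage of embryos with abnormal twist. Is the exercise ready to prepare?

The class could badly underestimate penetrance. Almost no madd-2 embryos complete rotation of all three rings, yet defective rings can show dorsal and ventral nuclei, at a frequency still uncounted. Supply membrane-labelled stacks, and have students score cell boundaries against the dorsal and ventral midlines in transverse projections. Add low-intensity movies beginning before rotation, because a mutant int2 that turns fully usually goes counterclockwise as seen from the front, opposite to wild type. Rebuild the worksheet around cell outlines, with separate columns for extent and direction.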